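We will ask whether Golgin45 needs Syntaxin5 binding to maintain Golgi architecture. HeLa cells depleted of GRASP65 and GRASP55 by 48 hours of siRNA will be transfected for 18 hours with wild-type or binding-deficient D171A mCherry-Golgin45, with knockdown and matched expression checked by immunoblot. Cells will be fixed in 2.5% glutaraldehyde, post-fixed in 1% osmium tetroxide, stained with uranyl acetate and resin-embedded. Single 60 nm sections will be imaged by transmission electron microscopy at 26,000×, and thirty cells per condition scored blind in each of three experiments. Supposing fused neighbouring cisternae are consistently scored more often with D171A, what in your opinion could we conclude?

A 60 nm section is several times thicker than the gap between neighbouring cisternae, so membranes cut obliquely can overlap in projection and look joined. Some profiles scored as fused will probably be of this kind.

For that to create the result, however, it would have to happen more often with D171A. Stacks are cut at effectively random angles in both groups, processing is the same, and scoring is blind across ninety cells per condition. Unlucky sectioning therefore adds background to both groups and is very unlikely to favour the mutant in three experiments. D171A could generate more apparent fusions by making cisternae more contorted or tightly apposed, but that would itself be a defect in stack architecture. Tomography would be needed to demonstrate a continuous lumen at a particular junction, whereas your question can be answered from these sections.

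You could conclude that, in GRASP-depleted HeLa cells, D171A maintains distinct, orderly cisternae less well than wild-type Golgin45 expressed at the same level. This supports a role for Syntaxin5 binding in maintaining Golgi architecture when GRASP65 and GRASP55 are scarce. Report the frequency of fused profiles for each condition, using the three experiments as the replicates.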